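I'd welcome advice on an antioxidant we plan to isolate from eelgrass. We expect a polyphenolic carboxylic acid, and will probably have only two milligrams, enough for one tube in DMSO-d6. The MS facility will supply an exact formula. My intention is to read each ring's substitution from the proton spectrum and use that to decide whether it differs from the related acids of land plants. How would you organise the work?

Balance the hydrogens before you claim a different ring pattern. The number you need to find on carbon is the formula's total less the hydroxyl and carboxyl hydrogens. Integrate against a clean one-proton signal and see whether you reach it.

I stress this because of salvianolic acid O. Two of its C–H protons, one aromatic and one oxymethine, do not show in DMSO-d6, yet both turn up as broad singlets after a little D2O goes in. Without them, a trisubstituted ring can pass for a tetrasubstituted one. I can't say whether an eelgrass acid will follow suit, but such an error could make a familiar compound look new.

If you are short, save the first spectrum, since it holds your OH signals. Then add a few microlitres of D2O to the tube you already have and acquire again with identical parameters. This uses no more compound. Recount, giving low, wide peaks the same attention as sharp ones.

When the count matches the formula, assign the rings, confirm their connections by HMBC and make your comparison with the land plant acids.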